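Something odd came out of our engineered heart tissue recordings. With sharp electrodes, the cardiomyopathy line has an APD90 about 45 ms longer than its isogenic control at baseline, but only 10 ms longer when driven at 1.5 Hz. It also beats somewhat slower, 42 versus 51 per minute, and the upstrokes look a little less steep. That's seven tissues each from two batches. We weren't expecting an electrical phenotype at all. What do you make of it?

My best bet is that much of the 45 ms comes from slower beating, since APD lengthens with cycle length and the gap mostly closes at a matched rate. A rough Fridericia correction accounts for about 20 ms on a 300 ms APD, though it may fit these tissues poorly. A real repolarisation defect remains possible, because those also tend to shrink with faster pacing. Pacing may also hide a difference by triggering beats before the membrane drifts upward in late diastole, though that's uncertain in engineered tissue.

1. Plot APD90 against spontaneous cycle length for each tissue. Where cycle lengths overlap, one shared curve points to rate, while an upward shift in the mutant suggests something intrinsic.
2. Pace both lines at 1, 1.5 and 2 Hz, allowing a minute or two at each and noting which tissues follow. To reach 0.5 to 0.75 Hz, try 0.3 µM ivabradine in both, as higher concentrations increasingly block hERG. If the gap reopens at slow rates, examine IKr and late sodium current.
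3. Compare upstroke velocity against take-off potential, the voltage just before the upstroke, in both spontaneous and paced beats. Slight depolarisation, including from imperfect impalement, inactivates sodium channels. If the mutant starts more depolarised only when unpaced, look at diastolic currents, including IKr deactivation. Measure sodium current only if the upstroke difference persists at matched potentials.

Average impalements within each tissue and check that both batches agree. With only two batches, the remaining 10 ms could easily be noise, so add a third before claiming a phenotype. Track the slower beating too, as it could be a finding in itself.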